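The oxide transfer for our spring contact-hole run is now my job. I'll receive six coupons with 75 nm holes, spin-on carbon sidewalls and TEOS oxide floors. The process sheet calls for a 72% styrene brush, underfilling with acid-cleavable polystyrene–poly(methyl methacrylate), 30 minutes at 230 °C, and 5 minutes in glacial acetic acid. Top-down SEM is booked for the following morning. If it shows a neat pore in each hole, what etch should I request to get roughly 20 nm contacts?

I can't choose it from those images. This process leaves a polymer plug tens of nanometers thick under the pore, and a top view doesn't reveal it. Its thickness is the number I need most.

First, I'll graft the brush from 3.0 wt% solution at 220 °C for 10 minutes and reserve one coupon with nothing else on it. After annealing and acid treatment of a second, I'll have a few holes from each sectioned for TEM.

If I see only thin brush, the usual short clean will do. If both coupons have thick residue, I'll improve the rinse and repeat the sections. If only the assembled coupon has it, I'll use directional oxygen for the thickness divided by the in-hole rate, plus overetch. Sectioning a partly etched piece will give me that rate and show how quickly I'm losing mask, which must still withstand the oxide etch.

My starting point is 10 seconds of inductively coupled oxygen plasma, 210 seconds of CHF3, and a tetramethylammonium hydroxide strip. That carries holes just over 20 nm wide into this oxide with almost no diameter change, though I must recalibrate for our chamber.

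Could I prevent the plug later? My best guess at its cause is that the walls attract polystyrene while the floor attracts PMMA. I'll coat flat carbon and oxide, with and without brush, with lamellar PS-b-PMMA at 1.25 periods, or 37.5 nm for a 30 nm period. After a 230 °C anneal, I'll inspect them optically. With polystyrene at the free surface, islands mean polystyrene wetting and pits mean PMMA wetting. Bare oxide is my PMMA-wetting reference.

If the floor prefers PMMA, I'll try a neutral or polystyrene-wetting one, as simulations suggest, and section again. Otherwise, or if the plug stays, I'll vary fill depth and acid time. For the spring run, I'll request the oxygen etch sized to my sections.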